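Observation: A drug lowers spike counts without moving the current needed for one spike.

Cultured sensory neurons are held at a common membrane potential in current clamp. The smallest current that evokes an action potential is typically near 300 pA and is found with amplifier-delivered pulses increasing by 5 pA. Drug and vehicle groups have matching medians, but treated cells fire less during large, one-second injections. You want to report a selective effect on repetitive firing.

This pattern can arise when a drug limits sustained firing while leaving the first spike unaffected. It can also arise when test stimuli are spaced so widely that different thresholds receive the same value. That is a concern with hand-applied von Frey filaments, whose forces often differ about twofold, and it is the reason to measure first-spike force on a controlled ramp in such experiments.

Your pulses are precisely delivered and only 5 pA apart, which is under 2% of a typical threshold. A substantial shift would span many increments, so the standard step analysis is appropriate.

Take the lowest effective current as each cell's rheobase. Estimate the difference between groups with a confidence interval, allowing for cells that came from the same culture. Compare the curves of spike count against current separately. If the rheobase interval excludes a meaningful change and firing is lower, report reduced repetitive firing with preserved rheobase. A wide interval would call for more independent cultures, with the same pulse protocol.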